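Subsampling time points makes it practical to compare the geometry of activity in real and simulated navigation neurons. However, the sampling rule can pick the winner. High-activity moments show a clearer torus, or doughnut shape, in recordings, whereas random moments favour simulations without rhythmic firing.

Enzymatic tagging of open DNA has a related difficulty. Raising the reaction from 37 °C to 55 °C improves promoter signal in fixed nuclei and worsens it in unfixed ones. The mechanisms differ, but in neither field is one procedure neutral between materials.

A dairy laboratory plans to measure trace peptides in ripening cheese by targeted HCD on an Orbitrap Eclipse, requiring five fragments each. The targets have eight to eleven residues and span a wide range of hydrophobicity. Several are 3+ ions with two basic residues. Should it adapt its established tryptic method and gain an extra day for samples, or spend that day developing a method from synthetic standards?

The first route applies conditions chosen for one class of material to another, and whatever lies furthest from its own optimum loses most. Cheese peptides stand where the fixed nuclei did, and the tryptic collision energy is the inherited temperature. The 3+ targets may be reported as missing when they are merely overfragmented.

The grounds for that suspicion come from HLA ligands on an Exploris 480. When charge exceeds the number of Arg, Lys and His residues, the best normalized energy can be in the mid-teens, ten below the next lower charge state, probably because an unanchored proton encourages cleavage. Several specific fragments can be abundant there, so requiring five does not keep the optimum in the twenties.

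The day is better spent on standards. Testing two alternatives, as in those other fields, could miss the peak, so sweep about 4 to 42 in steps of 2. Give each precursor the energy that maximizes its fifth strongest fragment of at least three residues.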